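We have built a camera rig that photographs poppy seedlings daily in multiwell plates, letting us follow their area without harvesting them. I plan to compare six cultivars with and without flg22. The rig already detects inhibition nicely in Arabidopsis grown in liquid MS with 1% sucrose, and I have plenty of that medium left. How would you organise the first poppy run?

Make fresh treatment medium without sucrose. In poppy, 1% sucrose can mask the growth inhibition itself, so a camera could miss responsive cultivars just as a balance would. Arabidopsis responds despite sugar and cannot validate your medium.

Support for this is limited and comes from weights, so begin by crossing 0% and 1% sucrose with water and 5 µM flg22. Keep MS strength and medium changes equal, and weigh the seedlings after the last photograph. Compare your six cultivars once you have a medium that gives healthy mocks and repeatable inhibition.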